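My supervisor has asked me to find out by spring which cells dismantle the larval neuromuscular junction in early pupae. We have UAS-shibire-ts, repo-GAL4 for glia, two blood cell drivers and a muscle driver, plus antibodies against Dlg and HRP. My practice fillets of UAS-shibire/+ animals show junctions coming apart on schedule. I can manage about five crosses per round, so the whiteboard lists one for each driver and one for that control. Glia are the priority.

The whiteboard plan leaves me unable to interpret the glial result. Even without shibire, repo-GAL4 can arrest something like half to two-thirds of junctions, and my healthy practice fillets say nothing about that. If I defer the driver-only cross, I may never return to it, so muscle and blood cells will wait.

1. I will start repo-GAL4 × UAS-shibire, repo-GAL4 × background and UAS-shibire × background together. A fourth slot goes to Gliotactin-GAL4 × background, to learn whether I have a usable fallback.
2. All vials will stay at 18°C, and white prepupae of every genotype will go to 29°C together.
3. At 7 h I will examine muscle 4 in A3. Unbroken Dlg around boutons, with no filopodia, means postsynaptic arrest. Two or more distinct, linked boutons in HRP mean presynaptic arrest. These get separate columns because their baselines can differ.
4. I will compute excess arrest as the experimental proportion minus the higher control proportion, bootstrapping by animal for the interval. I must not describe it as the share of the work that glia do.
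5. If the driver alone arrests many junctions, I will backcross or switch. A baseline of two-thirds leaves only a third of the scale, however long I dissect.
6. I will check developmental landmarks for general delay and seek the same result with an independent driver whose baseline is low.
7. I will image glial processes at 2-5 h, since most withdraw by 5 h. They can linger in arrested driver-only animals too, so persistence cannot prove that shibire acted.

The driver effect is thinly documented and its cause is unknown, so I will subtract only what I measure. Our stock may be near zero, which would remove the concern. Even a convincing excess would suggest a glial contribution without showing engulfment.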